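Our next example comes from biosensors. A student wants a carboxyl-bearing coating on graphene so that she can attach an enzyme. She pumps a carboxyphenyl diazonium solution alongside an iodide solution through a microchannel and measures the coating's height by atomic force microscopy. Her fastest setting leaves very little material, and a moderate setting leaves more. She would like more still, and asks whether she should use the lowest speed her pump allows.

Those heights reflect how many radicals survive to reach the surface. Rapid pumping sweeps the reagents away before much reacts. Gentle pumping allows more reaction, but also builds up iodine, which apparently consumes the radicals. Either extreme can leave a single layer. She should therefore start where channel volume divided by combined flow is around 0.2 seconds. That figure is only a guess for her device, so she must compare faster and slower settings, matching duration and measurement location. Whichever gives the tallest film becomes her fixed setting, and further height comes from extending the run.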